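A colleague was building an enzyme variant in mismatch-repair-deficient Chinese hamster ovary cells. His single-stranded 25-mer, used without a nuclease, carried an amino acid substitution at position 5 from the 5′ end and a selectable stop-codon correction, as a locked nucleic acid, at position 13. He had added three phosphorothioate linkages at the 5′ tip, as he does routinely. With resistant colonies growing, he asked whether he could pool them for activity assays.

Resistant colonies often inherit only the oligo's centre, apparently because an endonuclease cuts the 5′ arm after annealing. His terminal protection cannot stop a cut between the changes, so the pool would probably mostly lack the variant. He should move the three phosphorothioates to linkages 5–6, 6–7 and 7–8, leaving phosphodiesters elsewhere. Starting further inward would leave cleavable bonds beside the substitution. Adjacent protection can make double edits the large majority, but the evidence comes from one mouse locus. He should compare it with an unprotected oligo and sequence individual clones before assaying them.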